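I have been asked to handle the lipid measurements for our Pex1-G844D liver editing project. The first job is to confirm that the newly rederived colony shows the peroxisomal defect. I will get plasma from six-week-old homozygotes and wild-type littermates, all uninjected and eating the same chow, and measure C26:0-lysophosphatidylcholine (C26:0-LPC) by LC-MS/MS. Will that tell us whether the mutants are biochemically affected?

Seeing this marker in an editing project makes me stop and think about when it misleads. In mutants given an AAV9 base editor as newborns, C26:0-LPC stays at untreated levels for months in plasma and liver, although total liver C26:0 and histology come back close to normal. If I were scoring rescue, I would need editing percentages, sections and the lipids that respond.

But these animals are uninjected, so there is no recovery for the marker to miss. I am being asked to detect untreated disease. The defect raises C26:0-LPC, and the assay suits that purpose well. I have no reason to sacrifice mice for liver measurements to answer this question.

I will extract the plasma with a labeled internal standard, run both genotypes in random order in one batch, and read concentrations from the calibration curve. Then I will compare the homozygotes with their littermates. If the homozygotes are clearly higher, I will report that the colony has the expected biochemical defect. I am booking the instrument for the assay as planned.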